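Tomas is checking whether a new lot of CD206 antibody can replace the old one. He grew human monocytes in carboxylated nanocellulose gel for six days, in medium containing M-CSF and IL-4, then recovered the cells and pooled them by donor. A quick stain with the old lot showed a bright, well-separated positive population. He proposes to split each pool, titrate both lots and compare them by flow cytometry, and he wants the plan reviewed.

The medium contained M-CSF and IL-4, so these cells had the conventional signals for CD206 expression. The anionic group on cellulose becomes a concern when the gel must induce the marker without cytokines. In that setting, carboxylate can give about half the positive fraction that phosphate does, and barely diluted 0.5% phosphorylated gel is the better choice. Tomas is not relying on the gel for induction, and he already has bright cells that both lots will share. He can keep his material and proceed as usual.

1. Filter each donor's suspension to remove clumps and residual gel, and count the cells. Keep the donors separate.
2. Dispense equal cell numbers into tubes, keeping the final staining volume constant.
3. Stain with a viability dye, wash, and block Fc receptors, which can bind antibodies nonspecifically on macrophages.
4. Prepare matching twofold dilution series of both lots, spanning the supplier's recommended amount. Reserve unstained cells and a tube containing everything except the CD206 antibody.
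5. Include a CD206-negative population, such as lymphocytes, to reveal any rise in nonspecific binding.
6. Stain all tubes for the same time, cold and in the dark, and wash them identically.
7. Acquire them in one session with unchanged settings, and gate on live single cells. Set the macrophage threshold using the tube without CD206 antibody, since macrophages are autofluorescent.
8. Record the positive fraction and median intensity at each dilution. Calculate the stain index as the positive median minus the negative median, divided by twice the standard deviation of the negative population.
9. Choose a dilution near saturation with low background, and compare the lots within each donor, because CD206 brightness varies between people.

If the lots agree within the laboratory's preset tolerance, Tomas can adopt the new one and record its working dilution.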